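The transposon has gone, the exons are intact, and still the fly has no detectable protein from that gene. A small regulatory change some distance away may be responsible. A geneticist who screens only for shortened PCR products will call this useful mutant normal.

Now picture a biochemist who accepts two membrane proteins as partners only if capturing either recovers the other. Many true pairs succeed in just one direction, possibly because the antibody cannot reach one tag. Both researchers have mistaken the familiar form of a positive for its only form.

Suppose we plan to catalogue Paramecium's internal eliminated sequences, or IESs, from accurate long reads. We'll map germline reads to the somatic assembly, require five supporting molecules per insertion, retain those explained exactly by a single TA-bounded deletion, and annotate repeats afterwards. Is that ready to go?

Ask what happens to a real element of unfamiliar form. Our single deletion, like the short band or the two-way capture, is compulsory, so any class that lacks it goes uncounted.

In assembly comparisons we know of such a class. Two IESs with only a few retained bases between them align as one insertion. Cut once, and you lose the spacer, fail the junction test and reject both. Long reads still pass through an aligner, so I suspect we'd lose them too.

To find out, keep the rejects and test them as tandem pairs before closing the catalogue. Include uncalled sites where read alignments stop abruptly. Look for two close somatic TAs, and find them again, with the same spacer, inside the insertion. Demand two TA-bounded pieces, each about 26 bases or longer, whose removal gives precisely the somatic sequence. Then check that individual reads carry the spacer and both outer junctions.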